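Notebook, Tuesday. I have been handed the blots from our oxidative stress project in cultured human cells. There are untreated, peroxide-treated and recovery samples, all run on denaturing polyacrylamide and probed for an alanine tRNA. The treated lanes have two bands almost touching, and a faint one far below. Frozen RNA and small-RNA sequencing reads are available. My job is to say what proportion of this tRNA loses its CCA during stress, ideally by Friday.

My instinct is to call the lower of the pair trimmed, but that assumes mobility follows length. In starved Trypanosoma brucei, threonine tRNA missing its three-nucleotide tail runs above intact tRNA on an 8% polyacrylamide, 7 M urea gel. Folding that survives urea might explain it, though the cause is unsettled. I cannot assume either order for my tRNA, and a wrong guess would turn the fraction into its complement.

So the ends come first. I will deacylate the RNA and check that both bands remain, ruling out charging. Then I will ligate an adapter using a splint that demands full CCA. Whichever band shifts is intact. CCA-adding enzyme should send the other to the mature position, whether that means up or down. Leader and trailer probes will check for a precursor.

Next I will see whether tailless reads rise and fall with the candidate band, expecting only rough agreement because libraries are biased. If ends, reads and timing agree, I will calculate trimmed / (trimmed + intact), leaving out the distant fragment.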